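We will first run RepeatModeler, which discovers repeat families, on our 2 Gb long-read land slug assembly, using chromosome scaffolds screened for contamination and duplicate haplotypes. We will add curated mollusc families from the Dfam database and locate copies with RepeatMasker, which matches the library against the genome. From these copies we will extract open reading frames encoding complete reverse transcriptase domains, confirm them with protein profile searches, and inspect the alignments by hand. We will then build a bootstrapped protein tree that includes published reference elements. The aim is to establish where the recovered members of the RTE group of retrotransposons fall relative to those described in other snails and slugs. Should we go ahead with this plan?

The tree will be built from aligned amino acids translated from assembled repeat copies, so sequence accuracy comes first. Residual long-read errors are often small insertions or deletions, which break reading frames, and old copies acquire frameshifts and stop codons naturally. Requiring a complete reverse transcriptase domain will therefore discard some copies and favour younger ones. That reduces the sample, but it gives the retained sequences no systematic pull towards the wrong relatives, and manual inspection should expose locally mistranslated stretches.

Those copies are only found if the library contains something similar. RepeatModeler samples large genomes and can miss rare families, although the Dfam additions and the search across all chromosome scaffolds will recover some of them. An omission would matter for a complete inventory or a claim that a lineage is absent. The stated aim concerns only the recovered members, whose placement does not require finding every family.

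Identity is the next question. Automated libraries can contain mislabelled or chimeric consensus sequences, and DNA from food or parasites could supply foreign elements. Here, however, the proteins come from actual genomic copies on screened chromosome scaffolds. Profile searches confirm the domain, and the reference elements test group membership independently of the library label. A member of another retrotransposon group wrongly labelled as RTE should simply fall outside the RTE references.

Finally, a domain of a few hundred amino acids may not resolve the deepest branches, and RTE elements sometimes move horizontally between species. Reverse transcriptase is nevertheless the standard marker for classifying these elements, and bootstrapping will show where its signal is weak. Horizontal transfer could make the element tree disagree with the snail and slug species tree, but the relationships among the elements are what is being asked for.

None of these concerns is likely to undermine the stated aim, and there is good reason for confidence that the methods fit the question. The work should go ahead as planned.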